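Dear Tomas,

When does seeing nothing mean that there is nothing to see?

After a coronary artery is tied off in an adult mouse, a few heart muscle cells copy their DNA, but this can peak late in the second week. The delay is unexplained. Label replicating cells in the first week, when their neighbours are busiest, and the muscle seems unresponsive.

Spontaneous pancreatic tumours in mice also keep their own time. They stay dim on CT shortly after an injection of liver contrast agent, while the vessels show clearly, yet can brighten overnight by an unknown mechanism. In both cases a quick responder makes the test look sound, while a slow one goes unrecorded.

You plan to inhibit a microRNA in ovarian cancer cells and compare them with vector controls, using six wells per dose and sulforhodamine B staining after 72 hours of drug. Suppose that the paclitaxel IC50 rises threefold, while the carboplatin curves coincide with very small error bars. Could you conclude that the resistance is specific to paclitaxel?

Two processes would be sharing one deadline, and whichever runs slower is liable to be scored as absent. Paclitaxel is your busy neighbouring cell or bright vessel, and vouches only for its own timing. Carboplatin is the latecomer, probably because it damages DNA slowly and doomed cells keep their protein for days. Until the controls die, resistant cells have nothing to stand out against. Unlike the heart's passing peak, however, killing accumulates, so you can begin with one longer exposure instead of many staggered windows.

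You could therefore claim only that no carboplatin difference was detected after 72 hours. Such overlap can conceal resistance exceeding tenfold at 120 hours, though the evidence is from a single model, and small error bars offer no protection. Before claiming specificity, run both durations in parallel three times, with lower doses added and untreated wells still growing at the end. If the IC50 ratio changes, check that unequal growth doesn't explain it, and confirm with PARP and caspase-3 cleavage at the later time.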